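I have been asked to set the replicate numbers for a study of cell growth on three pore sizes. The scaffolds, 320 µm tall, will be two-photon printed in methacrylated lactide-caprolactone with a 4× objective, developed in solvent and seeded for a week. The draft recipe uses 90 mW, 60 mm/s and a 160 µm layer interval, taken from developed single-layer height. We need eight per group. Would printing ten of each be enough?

Two spares would cover occasional accidents. But every copy inherits a setting that comes from a solitary layer and has never been tried in a stack. Being tall enough to reach a neighbour is different from gripping it. The ends of each exposed region are probably undercured, and a solvent can then deform or undo whatever they connect.

That would affect all thirty scaffolds together. For this resin and objective, the interval that survives is only about a fifth of the single-layer figure, so I should expect most to be lost or misshapen. Any survivors could have altered pores, and I might credit the nominal pore size with effects of damage. More spares would not cure that.

The replicate count must wait for a spacing test. I will write full-height blocks at intervals of 10 to 100 µm, in tens, at a few powers and speeds, with our real line spacing and surface treatment. Once they are developed, I will check them side-on and choose the widest interval that repeatedly gives intact blocks near 320 µm. I won't try to keep 160 µm by raising power or scanning slowly, as extra power does not restore integrity and the limit is no wider at 50 mm/s than at 200. Around 30 µm, 80 mW and 150 mm/s is a likely result. Then I will compare a few real scaffolds before and after development, and set the spares from their yield.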